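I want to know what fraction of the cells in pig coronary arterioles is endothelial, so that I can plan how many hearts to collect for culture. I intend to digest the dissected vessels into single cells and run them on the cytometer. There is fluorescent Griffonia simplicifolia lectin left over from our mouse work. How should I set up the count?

Most people would simply count lectin-positive cells as endothelium. But in rat brain arterioles digested with Liberase TM and trypsin and stained in EDTA buffer, this lectin labels smooth muscle and misses endothelium. Labs' results differ, so for pig heart I should treat this as a risk to check. I'll co-stain an aliquot with lectin, pig-reactive anti-CD31 and anti-CD11b. Lectin-positive cells lacking both markers are probably smooth muscle, pending actin staining. Unless the lectin labels CD31-positive cells and spares the rest, I'll drop it and count by CD31 alone.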